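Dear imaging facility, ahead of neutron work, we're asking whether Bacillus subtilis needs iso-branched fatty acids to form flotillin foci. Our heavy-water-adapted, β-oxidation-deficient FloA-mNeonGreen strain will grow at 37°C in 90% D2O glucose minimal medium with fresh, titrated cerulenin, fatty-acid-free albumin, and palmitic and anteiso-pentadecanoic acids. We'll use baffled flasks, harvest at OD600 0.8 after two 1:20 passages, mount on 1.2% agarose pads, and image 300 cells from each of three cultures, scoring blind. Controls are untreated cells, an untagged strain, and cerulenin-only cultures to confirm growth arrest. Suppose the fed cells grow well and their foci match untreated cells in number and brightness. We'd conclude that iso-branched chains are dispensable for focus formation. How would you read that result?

The reading depends on what is in the membrane when the cell reaches the microscope. Inherited iso chains are a small worry, since two 1:20 passages dilute them roughly 400-fold. Fatty-acid-free albumin should add little, and the β-oxidation defect limits breakdown of the supplements. The untagged strain covers autofluorescence, and heavy water affects both groups provided they share the same base medium.

On the pad, a cell may cool, run short of oxygen and lose its supply of drug and fatty acids. However, cerulenin binds covalently, and rebuilding the membrane would require new enzyme and appreciable growth. Prompt imaging is unlikely to restore iso chains, and both groups undergo the same mounting stress.

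The long hours in the flask concern me more. Growth in heavy-water minimal medium is slow, and cerulenin loses activity in warm aqueous solution. Meanwhile, the fed cells keep multiplying and making new FabF, and they can still derive iso primers from their own leucine and valine pathways. Synthesis could therefore partly resume before harvest, even with fresh drug at each passage. The cerulenin-only control cannot exclude this, because it shows only that starved, sparse cells make too little fatty acid to grow. Fed cells could carry a meaningful iso fraction, and a minor lipid might suffice for foci covering little of the membrane. Good growth and normal foci are expected either way.

I would read the result as showing that foci persist under this feeding regime, with a real risk that iso chains persist too. My one addition would be GC-MS of fatty acid methyl esters from washed cells of the imaged harvests, resolving iso from anteiso species and allowing for deuterium shifts. Chains made by the cells will be deuterated, which helps expose leakage. If iso chains are near the detection limit, I would be fairly confident that FloA foci do not need them above that level.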